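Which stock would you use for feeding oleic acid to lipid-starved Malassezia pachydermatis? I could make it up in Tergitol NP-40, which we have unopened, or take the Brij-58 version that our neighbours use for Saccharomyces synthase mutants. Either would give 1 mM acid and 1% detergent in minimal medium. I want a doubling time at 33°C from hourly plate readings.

Best answer: Your options differ only in the supposedly inactive ingredient, and one has a track record in a different organism. But being a harmless, effective carrier depends on the cells being fed, so that record may not transfer. Here, choosing the familiar stock is likely to leave you with no doubling time and the false impression that oleate can't sustain your yeast.

Starved M. pachydermatis, like M. furfur, fails to grow on 1 mM oleic or palmitic acid in Brij-58. No one has established why, and the documentation is thinner for your species. In 1% Tergitol NP-40, both acids give efficient growth.

So open the Tergitol. Warm 10 mM oleic acid in a 10% solution, filter, and add one volume per ten of final culture. Subtract a matching cell-free blank, and include inoculated wells with Tergitol alone, which should show no growth.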